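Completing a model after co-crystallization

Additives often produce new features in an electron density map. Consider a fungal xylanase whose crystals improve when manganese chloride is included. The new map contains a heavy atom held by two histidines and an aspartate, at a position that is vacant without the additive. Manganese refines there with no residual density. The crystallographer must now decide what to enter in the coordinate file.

The recipe cannot settle this choice. Adventitious zinc generally binds such ligands more strongly than manganese and may be the main occupant, even when filling requires the additive. Demonstrating manganese is also insufficient, since a site shared equally with zinc still roughly triples its anomalous signal across the Mn edge. Each competitor must be tested at its own edge.

First, list candidates by fluorescence at about 12 keV, using crystals with and without additive. Scan their edges, always including zinc. Then collect low-dose data from one crystal on either side of each: 6.50 and 6.60 keV for Mn, 9.60 and 9.70 for Zn, and 7.07 and 7.17 if Fe appears.

From anomalous maps sharing phases and resolution, divide the site peak by the mean ordered-sulfur peak. Multiply by 0.8 for the Mn pair and 0.4 for the Zn pair. Each increase, divided by 3.4, roughly gives that element's occupancy.

Two increases indicate a mixture. A single-metal assignment remains provisional until adequate data show no increase for competitors.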